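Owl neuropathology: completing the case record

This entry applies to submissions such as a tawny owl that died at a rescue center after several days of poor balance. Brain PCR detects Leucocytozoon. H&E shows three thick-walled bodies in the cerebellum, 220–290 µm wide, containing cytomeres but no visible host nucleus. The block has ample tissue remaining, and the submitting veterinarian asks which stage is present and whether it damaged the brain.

1. Withhold the name megalomeront for now. A vessel stuffed with ordinary meronts can look identical, and mislabeling it would conceal an obstruction.

2. Cut adjacent 2 µm sections and search deeper levels, because one plane can miss the enlarged host nucleus, or central body.

3. Immunostain for alpha-smooth muscle actin to reveal muscle or pericytes in the wall. Normal cerebellar vessels show whether the stain worked.

4. Seek lining cells, erythrocytes enclosed by an intact wall, and branches toward infected capillaries. Require several features across sections, since capsule myofibroblasts can express actin and blood can enter a ruptured megalomeront.

5. Record "intravascular meront cluster" if actin and anatomy both indicate a vessel. Reserve "megalomeront" for one enlarged host cell with a central body, and leave other bodies unstaged to avoid guessing.

6. For clusters, give the overall diameter and describe occlusion, gliosis and inflammation, which address the veterinarian's question about damage. Attach photographs for review, because experience with these criteria is very limited.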